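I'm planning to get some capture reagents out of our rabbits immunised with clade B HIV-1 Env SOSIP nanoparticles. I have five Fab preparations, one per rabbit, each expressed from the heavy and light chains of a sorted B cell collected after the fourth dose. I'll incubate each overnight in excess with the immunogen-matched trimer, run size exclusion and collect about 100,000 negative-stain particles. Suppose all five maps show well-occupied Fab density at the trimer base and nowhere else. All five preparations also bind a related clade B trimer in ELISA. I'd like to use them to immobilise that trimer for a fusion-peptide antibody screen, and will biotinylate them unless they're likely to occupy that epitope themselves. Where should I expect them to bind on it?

Each preparation comes from the paired chains of one sorted B cell, so each should have a single specificity. All five give well-occupied density at the base of the matched trimer, and all bind a related trimer. The straightforward expectation is that they recognise its base too. That surface is largely free of glycans and is often similar between SOSIP constructs. Nanoparticle display does not make this surprising, because shielding can be incomplete and particles can come apart.

For a Fab to end up occupying the fusion peptide instead, the most plausible explanation would be that the ELISA and the maps were reporting different binding events. With serum Fabs, that could easily happen, since abundant base antibodies might dominate the reconstruction while a rare population supplied the cross-reactivity. Recombinant monoclonals leave no such hidden population. The same binding site would have to abandon its base epitope and recognise a different surface on a closely related protein, which is unlikely.

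Particle processing could miss a flexible Fab or discard trimers that had fallen apart. That would matter if binding were unexplained, but here strong density already accounts for each antibody. Overnight incubation in excess also gives a second site ample opportunity to fill. ELISA coating can distort trimers, although that is more likely to change access to the existing epitope than to create a new one.

The remaining concern is proximity. The fusion peptide lies low on the trimer's side, so a base Fab with an oblique approach, particularly once attached to streptavidin, could hinder an incoming antibody without sharing its epitope. Negative stain cannot identify contact residues, but it should distinguish binding underneath the trimer from binding at that lateral site.

I expect all five to bind the base of the related trimer, and I would go ahead with biotinylation. On the first plate, I would confirm that a fusion-peptide antibody known to recognise this trimer still binds after capture by each Fab. I am confident in the location, although it remains an inference from the matched trimer.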